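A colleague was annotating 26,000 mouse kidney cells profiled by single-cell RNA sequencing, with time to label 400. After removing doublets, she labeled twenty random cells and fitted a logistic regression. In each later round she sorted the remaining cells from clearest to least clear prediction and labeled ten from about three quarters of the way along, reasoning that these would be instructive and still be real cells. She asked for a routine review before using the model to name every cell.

The main thing to change is where she takes each batch. On doublet-filtered data, selecting around the 75th percentile of uncertainty can be expected to train a poorer classifier than drawing cells at random, while selecting the most uncertain generally trains a better one. A random draw at least spans the population and puts a quarter of its labels in the top quartile. Her narrow band gives up that breadth and skips the extreme cases every round. Rare types and difficult boundaries may sit among those cases, although this mechanism has not been demonstrated.

I recommend rerunning the selection this way.

1. Keep the initial doublet removal, which is the proper defense against mixed profiles.
2. Replace the random start. Go through podocytes, proximal tubule cells and the other expected types repeatedly, taking the available cell with the greatest mean marker expression for each, until about 20 are labeled. This represents more types.
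3. Fit a random forest to about 20 principal components, as it usually chooses better training cells than logistic regression.
4. Convert every unlabeled cell's predicted probabilities to entropy, H = −Σ p log₂ p.
5. Label the ten with the largest H, retrain, and repeat up to 400. Taking the smallest maximum probabilities also works, but retreating to that score's 25th percentile recreates her problem.
6. Examine each batch and discard individual cells that look artifactual.
7. Tally the selected types. An unlabeled tubule segment resembling a labeled neighbor might never register as uncertain.

The size of the improvement is hard to predict. She can measure it on an annotated kidney reference by comparing held-out balanced accuracy with random selection, at matched budgets over about ten train-test splits. Any gentler cutoff needs the same check. If many doublets remain or her labels are unreliable, the ordering above is not assured.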